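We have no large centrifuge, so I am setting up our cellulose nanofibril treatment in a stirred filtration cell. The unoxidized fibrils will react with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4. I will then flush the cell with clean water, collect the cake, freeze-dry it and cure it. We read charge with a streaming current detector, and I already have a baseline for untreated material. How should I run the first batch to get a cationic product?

Run the reaction at pH 8 for a full day before you open the outlet. Flushing removes dissolved silane just as centrifugal washing does. At pH 4 the silane probably condenses too slowly to be held, so nearly all of it can end up in the filtrate before curing.

Per gram of cellulose, stir 83 mL of 42 wt% methanolic silane in 333 mL water at pH 8 for two hours. Add 33 g of 3 wt% fibrils premixed for 30 minutes with 133 mL methanol. Correct the pH and stir for 24 hours at room temperature. Then flush, freeze-dry and cure, starting with an hour at 110 °C.

Rinse some product with ethanol, redisperse it in water, and confirm that the detector signal has the opposite sign to your baseline. This check matters because the recipe is unproven in your cell. The filter will also retain the coarse particles that form at pH 8, presumably condensed silane, so examine the cake by electron microscopy before calling it evenly coated.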